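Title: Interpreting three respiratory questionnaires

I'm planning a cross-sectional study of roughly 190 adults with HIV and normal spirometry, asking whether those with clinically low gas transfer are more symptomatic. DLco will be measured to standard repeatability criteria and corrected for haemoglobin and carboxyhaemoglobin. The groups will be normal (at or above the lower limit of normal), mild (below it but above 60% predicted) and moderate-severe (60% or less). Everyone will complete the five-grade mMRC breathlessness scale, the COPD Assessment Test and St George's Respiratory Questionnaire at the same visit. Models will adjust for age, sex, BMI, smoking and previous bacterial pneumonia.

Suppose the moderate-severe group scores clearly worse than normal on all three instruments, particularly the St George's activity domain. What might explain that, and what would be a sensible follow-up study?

The likeliest explanation is that markedly low DLco reflects early emphysema, pulmonary vascular disease or interstitial damage that causes symptoms despite normal spirometry. These conditions impair gas exchange most during exertion, which fits the activity scores, although a cross-sectional association cannot establish cause. Grouping DLco loses some detail and power, but it would not create a clear difference between the outer groups, and your categories match your clinical question.

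A sensible follow-up would be a prospective cohort with chest CT, echocardiography and cardiopulmonary exercise testing to identify the underlying abnormality. Repeating DLco, spirometry and the questionnaires annually would then show whether declining gas transfer accompanies worsening symptoms.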